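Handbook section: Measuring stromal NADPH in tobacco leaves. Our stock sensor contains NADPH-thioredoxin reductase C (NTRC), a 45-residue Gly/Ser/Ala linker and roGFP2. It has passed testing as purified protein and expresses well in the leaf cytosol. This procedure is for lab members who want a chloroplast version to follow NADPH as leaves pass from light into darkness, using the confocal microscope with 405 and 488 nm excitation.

1. Reduce the linker to 30 residues. Simply adding a transit peptide to the stock sensor can give no chloroplast accumulation, whereas the shortened fusion gets in and senses NADPH equally well. Assemble the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, the linker and roGFP2, in that order.

2. Make a 45-residue counterpart with the same peptide. The evidence covers only two linkers and the mechanism is unknown, so confirm the difference yourself before exploring other peptides or compositions.

3. Compare each signal with chlorophyll fluorescence. Diffuse cytosolic signal indicates mistargeting, but darkness could also mean poor expression or degradation.

4. Test the purified dimer with NADPH, because the monomer is unresponsive, and perturb NADPH supply in leaves.

5. Prepare a control with the chosen linker and all four NTRC active-site cysteines changed to serines. Even this mutant responds to dithiothreitol and peroxide, so those responses cannot establish sensing.

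6. Fully reduce and oxidize the stromal sensor to calibrate the 405/488 nm ratio, and run time-matched untreated leaves to reveal drift.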